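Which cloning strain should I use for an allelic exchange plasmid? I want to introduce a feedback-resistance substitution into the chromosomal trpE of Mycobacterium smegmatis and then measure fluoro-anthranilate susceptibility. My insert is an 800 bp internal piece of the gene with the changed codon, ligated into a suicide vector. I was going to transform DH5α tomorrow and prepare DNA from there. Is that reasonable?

Yes, use DH5α. Trouble arises when a complete feedback-resistant trpE is expressed in E. coli, for example from hsp60. The unregulated enzyme is probably toxic, even on rich plates and without its partner subunit, so those ligations are best electroporated directly into mycobacteria. Your plasmid carries only an internal fragment and cannot make active TrpE, which removes that concern. Pick a few colonies, miniprep them, sequence the fragment to confirm the substitution, and continue with your usual exchange protocol.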